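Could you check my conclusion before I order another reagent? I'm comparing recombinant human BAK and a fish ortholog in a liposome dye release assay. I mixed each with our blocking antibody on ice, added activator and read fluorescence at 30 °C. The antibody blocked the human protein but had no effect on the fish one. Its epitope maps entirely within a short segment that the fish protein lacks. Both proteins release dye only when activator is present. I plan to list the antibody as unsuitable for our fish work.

Your conclusion is sound. A negative after pre-incubation on ice is doubtful when the ortholog has the epitope but binds slowly, allowing activation to get ahead of the antibody. That calls for pre-incubating at assay temperature before adding activator. Your fish protein lacks the whole binding site, however, and warming cannot supply one.

Record that the antibody did not inhibit under your conditions, and note the missing segment. Keep it for the human assays, and look for a blocker directed at a region that the fish protein actually contains.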